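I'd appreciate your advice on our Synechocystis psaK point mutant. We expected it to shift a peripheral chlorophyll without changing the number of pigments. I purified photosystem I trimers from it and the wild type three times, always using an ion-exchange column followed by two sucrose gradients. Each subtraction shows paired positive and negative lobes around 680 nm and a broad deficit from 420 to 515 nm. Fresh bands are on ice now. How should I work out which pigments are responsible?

Use those fresh bands for one more gentle gradient tonight, and base your assignments on what survives it. Your deficit could arise because the wild type carries more loosely bound carotenoid, which can persist through your whole protocol. Agreement among batches does not exclude this, since carryover may differ consistently by strain. Nor would pigment HPLC, which measures loose and integral molecules as one total.

This afternoon, withdraw a portion of each band and record its spectrum against a matching blank, aiming for an absorbance of about 0.8 at 680 nm. You need these for the comparison. Dilute what remains twofold in sucrose-free buffer containing 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside.

This evening, layer each sample over a new 10–30% sucrose gradient made in the same buffer. Spin both in one swinging-bucket run at 240,000 × g for 12 hours. Avoid a harsher detergent wash, which might pull out the pigments you want to assign.

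Tomorrow, harvest both trimer bands and record them under today's conditions. Baseline-correct all four spectra and scale them as S(λ) = N × A(λ)/Q. Here Q is the area under the absorbance curve A from 550 to 750 nm, and N is the chlorophyll count per monomer, equal in both strains for a pure shift. Subtract wild type from mutant for each day and draw both results on one plot.

If the deficit is gone and the red lobes are unchanged, attribute it to loose carotenoid. If it is just smaller, spin again and look for a plateau, as there is little evidence that three gradients always suffice. If the red lobes have changed, check for damaged complexes or free chlorophyll. Anything unchanged and larger than the spread among your wild-type batches is a candidate mutation effect. A lasting carotenoid deficit still needs structural support or pigment analysis of the final material. Should weak binding itself interest you, publish both days' curves, because the extra spin could erase a real difference.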